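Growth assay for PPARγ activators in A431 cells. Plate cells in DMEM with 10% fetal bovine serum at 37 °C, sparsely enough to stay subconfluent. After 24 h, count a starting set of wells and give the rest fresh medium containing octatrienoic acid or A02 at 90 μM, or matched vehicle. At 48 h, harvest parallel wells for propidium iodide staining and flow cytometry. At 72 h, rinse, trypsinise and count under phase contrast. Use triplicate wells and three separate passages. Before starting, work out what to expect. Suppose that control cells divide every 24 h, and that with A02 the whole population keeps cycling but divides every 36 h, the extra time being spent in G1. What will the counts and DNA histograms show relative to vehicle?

Taking the times from compound addition, 72 h allows three doublings with vehicle and two with A02. A longer G1 also means that more cells occupy that phase at any moment. If control G1 lasts an illustrative 12 h, it becomes 24 h with A02, while S and G2/M together still take 12 h.

If this assay gave a wrong answer despite normal vehicle wells, the likeliest hidden step would be the rinse. Cells killed by 90 μM compound could detach and be discarded, making death resemble slower growth. To explain the whole difference, about a fifth of the cells would have to be lost each day. That would probably produce visible floating cells and debris, and would not by itself predict G1 enrichment. Here the whole population is stipulated to keep cycling, so killing does not change the prediction. Inspecting the medium before rinsing and including floating cells in the flow sample would check this in practice.

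Vehicle counts should therefore reach about eight times the starting number and A02 counts about four times, or 50% of vehicle. If 72 h is instead measured from plating, the increases are fourfold and about 2.5-fold, giving 63%. The A02 histogram should show a larger G1 fraction, roughly 74% against 59% in this example after allowing for the excess of young cells in a growing culture. S and G2/M fractions will be smaller but still present, with unchanged peak positions and no appreciable sub-G1 increase. The supposition gives no prediction for octatrienoic acid.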